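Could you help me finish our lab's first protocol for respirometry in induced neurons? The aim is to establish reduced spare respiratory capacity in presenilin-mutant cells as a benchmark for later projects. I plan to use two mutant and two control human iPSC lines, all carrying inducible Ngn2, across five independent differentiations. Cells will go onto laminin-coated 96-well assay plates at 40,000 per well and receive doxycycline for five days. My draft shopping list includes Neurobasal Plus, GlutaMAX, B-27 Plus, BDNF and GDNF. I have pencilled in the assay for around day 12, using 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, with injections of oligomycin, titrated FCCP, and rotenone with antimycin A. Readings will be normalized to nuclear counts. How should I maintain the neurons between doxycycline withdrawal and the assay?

What would I do by default? I would use your listed medium with half changes every two or three days. That should keep the neurons healthy, but the culture must also allow the mutant defect to show.

Is day 12 too early? Ngn2 neurons are still immature then, but should have measurable respiratory reserve. Could the assay conceal a difference? Pyruvate, glucose and glutamine supply fuel, titrated FCCP finds the maximum, and nuclear counts correct for unequal cell numbers, so I see no reason to change it.

Could the maintenance medium conceal one? Here I hesitate. B-27 formulations contain antioxidants, including vitamin E, glutathione, catalase and superoxide dismutase, and the Plus system is optimized for survival. Presenilin mutations can disturb calcium handling and increase oxidative stress, a plausible route to reduced spare capacity. A week of antioxidant protection might therefore shrink your benchmark, and an hour in assay medium would be unlikely to undo that. Results on this masking effect are mixed across labs, though. With a first protocol, you could not distinguish masking from a true negative.

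Would the neurons tolerate going without? Once converted, densely plated and supplied with BDNF and GDNF, they probably would for a week, although selective death of vulnerable mutant cells is a risk.

So what would I write into the protocol? From doxycycline withdrawal, I would use standard Neurobasal with B-27 minus antioxidants, GlutaMAX, and BDNF and GDNF at 10 ng/mL each. I would make one gentle full exchange, then half changes every two or three days, ending the day before the assay. In the first differentiation, I would keep sister wells of all four lines in ordinary antioxidant-containing B-27, comparing survival and spare capacity.

How sure am I? I am moderately confident this gives a real deficit its best chance of appearing, but less sure that these particular lines will show one by day 12.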